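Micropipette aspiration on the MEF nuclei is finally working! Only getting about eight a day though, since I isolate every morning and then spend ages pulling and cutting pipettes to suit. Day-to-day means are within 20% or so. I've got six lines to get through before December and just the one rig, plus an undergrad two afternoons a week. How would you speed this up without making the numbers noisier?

I'd take pipette making out of your mornings first. Choose one inner diameter that works across the lines, probably near your current median, and have the undergrad pull, cut and measure a week's supply, keeping those within about 10%. Store them covered, then fill and passivate a few during each isolation. A fixed size should also reduce noise.

Next, stagger cultures so flasks are always ready at the same confluence, aliquot buffers, and use one scripted pressure protocol with analysis left for later. Keep each pipette until it sticks or clogs.

Freezing nuclei would save the isolation, but I'd stay fresh. Nuclei frozen in concentrated glycerol can remain much smaller even back in their usual buffer, so they may need narrower pipettes and read stiffer, possibly differently in each line. If you still can't make December, compare size and stiffness in fresh and frozen halves of three preps from both your control and your softest line before switching. If you switch, freeze all six lines identically and keep your fresh data separate. Holding nuclei overnight on ice needs the same check.

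With 20% variation between days, extra preps will help more than extra nuclei per prep. Isolate two lines in parallel, aim for six to eight nuclei from each, and rotate pairings and running order. Fifteen days covers every pairing once and gives five preps per line. Have the undergrad code the samples, and log time since isolation so you can catch drift as sessions get longer.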